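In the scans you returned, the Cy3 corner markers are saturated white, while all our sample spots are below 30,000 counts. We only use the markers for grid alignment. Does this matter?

No, saturated markers are fine when you only use them for alignment. Your sample spots are well below the ceiling of 65,535 counts on a standard 16-bit scan, so you can quantify them as they are, with no need to rescan.

Just leave the markers out of any normalization or background calculation. If one has a halo that reaches a neighboring spot or its local background area, flag that spot and use its replicates. For future slides, keep choosing the gain to suit the samples, since lowering it for the markers could cost you weak signals.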